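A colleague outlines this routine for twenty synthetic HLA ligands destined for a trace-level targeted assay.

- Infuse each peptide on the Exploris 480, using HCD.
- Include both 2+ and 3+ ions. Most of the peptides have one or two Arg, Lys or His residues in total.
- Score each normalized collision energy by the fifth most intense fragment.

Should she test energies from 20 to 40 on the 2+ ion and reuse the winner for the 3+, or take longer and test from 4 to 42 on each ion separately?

She should take the second option. With only one or two basic residues, the 3+ ions have more charges than basic side chains, as do the 2+ ions of peptides with just one. Precursors of this kind have lower optima as a class.

The shorter plan can fail in two ways. An optimum may sit in the mid-teens, below the whole range tested, and scoring on the fifth fragment does not prevent this, since several fragments can already be well formed there. Also, a 3+ ion can peak ten units below its 2+ counterpart, so the borrowed value may be poor. Subtracting ten is no solution, because that gap cannot be assumed for any given peptide.

I would add a few details to the outline. She should run the ions with excess charge first, use steps of 2, and randomize five scans per energy. She should rank only fragments of at least three residues and average the fifth across scans. With those additions, I approve the full sweep, with each ion assigned its own measured optimum.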